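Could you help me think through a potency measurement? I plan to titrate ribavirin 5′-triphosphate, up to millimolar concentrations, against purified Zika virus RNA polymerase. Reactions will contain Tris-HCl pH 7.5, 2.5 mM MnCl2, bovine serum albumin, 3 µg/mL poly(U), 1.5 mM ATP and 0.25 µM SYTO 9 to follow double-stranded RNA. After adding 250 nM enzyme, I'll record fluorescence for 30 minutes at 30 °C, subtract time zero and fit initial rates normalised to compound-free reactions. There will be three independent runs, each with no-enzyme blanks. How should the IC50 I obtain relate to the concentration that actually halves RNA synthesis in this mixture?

My first question is whether fluorescence could fall while synthesis continues. Ribavirin triphosphate would have to absorb the light, quench SYTO 9 or displace it from RNA. Its small triazole base absorbs nothing appreciable at these visible wavelengths, and a highly anionic mononucleotide is a poor intercalator. Weak association with the cationic dye is possible, but every well already contains 1.5 mM ATP, which stacks better. A substantial shift in IC50 would require losing tens of percent of the signal, which seems unlikely. Adding the top concentration to finished product would easily confirm this.

I also wonder about manganese. ATP leaves roughly 1 mM uncomplexed, so millimolar ribavirin triphosphate could take up much of the remainder. That could contribute considerably to inhibition, but any resulting drop in synthesis is real and the dye would report it correctly. It affects the mechanistic interpretation without separating the two concentrations you are comparing.

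I expect your IC50, fitted from the early linear portion of each trace, to approximate the concentration that halves RNA synthesis in this mixture, within ordinary assay error. It will probably be high, given the competing ATP, and should be reported as specific to these ATP, manganese and template conditions.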